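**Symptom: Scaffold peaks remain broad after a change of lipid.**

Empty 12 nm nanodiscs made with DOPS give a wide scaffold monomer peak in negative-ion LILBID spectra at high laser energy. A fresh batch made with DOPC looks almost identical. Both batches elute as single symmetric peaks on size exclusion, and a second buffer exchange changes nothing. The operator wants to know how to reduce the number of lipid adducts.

Rebuild the discs with dimyristoyl PG, and use a smaller scaffold if your application allows it. The lipid change should remove close to half of the adducts, and going down to 8 nm should remove several more.

**Cause.** Matching spectra are normal for these batches. Although PS can form salt bridges and hydrogen bonds, it stays on the scaffold no better than PC, and with dioleoyl tails PG gives the same count too. Trying DMPC or DPPC is unlikely to help, since PC retention remains high with those chains. The useful drop comes from combining PG with short saturated tails.

**Verification.** Check the new discs by size exclusion, then record old and new batches at one laser energy that yields monomers with resolved adducts. On a mass axis, subtract the bare scaffold's full width at half maximum from each monomer's width and divide by the lipid mass. Compare this estimate of spread with the visible adduct series.

**Limits.** The evidence comes from empty discs and may not transfer to electrospray or positive ions. If you later insert a protein, confirm its activity in DMPG.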